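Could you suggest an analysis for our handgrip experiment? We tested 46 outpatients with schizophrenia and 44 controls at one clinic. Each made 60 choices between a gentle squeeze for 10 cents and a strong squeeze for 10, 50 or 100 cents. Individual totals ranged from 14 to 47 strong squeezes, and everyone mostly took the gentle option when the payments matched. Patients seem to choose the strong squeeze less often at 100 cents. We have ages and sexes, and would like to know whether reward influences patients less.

Most people would start with a mixed logistic regression, and for your data that is right.

It can mislead when some participants pick the hard option on every trial. They can be around three times as frequent among patients, which raises the patient average at low reward and can conceal a shortfall at high reward. Random effects may not absorb them, so one would count them by group and report fits with and without them. Their frequency is inconsistent across labs, which makes your own individual totals the thing to check.

Yours run from 14 to 47 out of 60, and everyone favored the gentle squeeze at equal pay. Nobody always chose hard or always chose easy, so there is nobody to set aside.

Fit all 90 participants, with group, reward, their interaction, age and sex as fixed effects, plus participant intercepts and reward slopes. Report the group contrast and confidence interval at each payment and for the 100-minus-10-cent difference. If patients show a reliably smaller rise, read it as a weaker effect of reward on their choices.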